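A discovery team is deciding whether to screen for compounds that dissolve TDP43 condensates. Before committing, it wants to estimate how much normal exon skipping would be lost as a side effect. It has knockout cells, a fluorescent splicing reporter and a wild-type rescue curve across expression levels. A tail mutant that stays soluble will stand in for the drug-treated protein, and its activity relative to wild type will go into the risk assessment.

At matched expression, write relative activity schematically as A = C × R, where C is the fraction surviving loss of condensation and R is the fraction surviving other mutational damage. A estimates C only when R approaches one. Replacing all aromatics outside the helix lowers R, since two flanking tryptophans support skipping although droplets survive their removal. That would exaggerate the risk. Therefore, substitute serine for the tail's phenylalanines alone, and confirm solubility. Because A then stays near one, and assuming neither factor exceeds one, so must C. Compounds and neuronal functions still need direct testing.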